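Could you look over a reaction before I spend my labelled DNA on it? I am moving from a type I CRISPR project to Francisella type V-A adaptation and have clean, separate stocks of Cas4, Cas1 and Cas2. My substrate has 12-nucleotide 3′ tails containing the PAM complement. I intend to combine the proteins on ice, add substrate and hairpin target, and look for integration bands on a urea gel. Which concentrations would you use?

Change the sequence of additions first. Although Cas1 activates Cas4 in some type I systems, it can silence yours, leaving the tails untrimmed and integration undetectable. Incubate roughly 10 nM substrate with 5 µM Cas4 by itself, with magnesium and DTT present, at 18 °C for half an hour. Nanomolar enzyme is unlikely to work, but overdigestion destroys the DNA, so titrate. Next supply 1 µM Cas1, 5–10 µM Cas2 and the hairpin for another half hour at 30 °C. Alternatively, co-express all three proteins and purify them together.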